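A sorter reporting excellent purity seems to promise one cell type. But when the surface markers that purify spinal cord glial progenitors are applied to embryonic rat dorsal forebrain, most of the collected cells are neurons with an identical profile.

Similarly, a genetic switch considered exclusive to neurons can be active in the sensory hair cells of newborn gerbils, possibly because so much is delivered locally. The mechanisms may differ, but each selection rule admits strangers in a new setting.

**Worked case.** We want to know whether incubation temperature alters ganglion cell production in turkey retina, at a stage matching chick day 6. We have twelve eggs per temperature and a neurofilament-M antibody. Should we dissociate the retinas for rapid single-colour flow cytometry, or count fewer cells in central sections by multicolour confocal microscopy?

Cytometry would rest on one borrowed rule. Other differentiating neurons could slip through, as the forebrain neurons and hair cells do, making faster neurogenesis resemble extra ganglion cell commitment.

Choose sections, and use the spare colours. In chick, neurofilament-M and RA4 appear transiently in precursors of every retinal neuron type, and neither outline nor vitreal position distinguishes ganglion cells. Turkey may well be similar, which co-labelling with the amacrine marker AP2α should reveal. Adopt the chick criterion provisionally, scoring Islet1-positive cells that lack Prox1, and confirm that they lack AP2α at each temperature. Early cholinergic amacrine cells escape both exclusions, so at this stage subtract those expressing choline acetyltransferase too.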